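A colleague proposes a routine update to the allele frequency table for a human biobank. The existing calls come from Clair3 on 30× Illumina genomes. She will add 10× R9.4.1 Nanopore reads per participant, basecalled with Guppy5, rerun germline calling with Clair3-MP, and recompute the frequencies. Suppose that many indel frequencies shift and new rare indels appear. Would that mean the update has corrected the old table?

Joint calls like these come from a model that weighs accurate short reads together with a few long reads that often misreport homopolymer lengths. At the proposed depths, the Clair3-MP pipeline has about three times the overall error of Clair3 on Illumina alone, and indels are its weak point. Shifted frequencies would therefore point more towards new calling errors than towards corrections. Some new indels could be real, but disagreement between two callsets cannot identify them.

The plan needs a comparison against known genotypes, particularly as outcomes vary from lab to lab. She should take a truth sample withheld from training, with matching chemistry, and downsample one chromosome to the biobank's coverage. She should then make the best calls she can from each platform alone, make joint calls, and score indels separately from SNPs. The deciding figure is (1 − joint F1)/(1 − best single-platform F1), repeated on another subsample if it is near one.

I recommend keeping the Illumina-only table, and replacing its indel frequencies only if the indel ratio is below one.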